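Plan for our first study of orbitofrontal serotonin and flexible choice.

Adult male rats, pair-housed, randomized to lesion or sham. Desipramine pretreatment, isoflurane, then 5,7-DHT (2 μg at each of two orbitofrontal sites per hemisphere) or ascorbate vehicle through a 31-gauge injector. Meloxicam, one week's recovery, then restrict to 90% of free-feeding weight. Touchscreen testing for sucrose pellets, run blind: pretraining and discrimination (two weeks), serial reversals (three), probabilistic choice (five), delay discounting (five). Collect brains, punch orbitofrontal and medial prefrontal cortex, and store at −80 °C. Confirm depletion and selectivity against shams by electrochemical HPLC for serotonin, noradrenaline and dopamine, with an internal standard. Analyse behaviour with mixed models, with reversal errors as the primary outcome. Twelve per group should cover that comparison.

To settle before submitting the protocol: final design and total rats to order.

Interpreting this study requires knowing what the lesion had done at the time each behaviour was measured. Damage to noradrenergic fibres is a recognized hazard of 5,7-DHT, but desipramine limits it and the catecholamine measurements check selectivity. Medial prefrontal punches address spread. Shams share the injector damage, ascorbate, drugs and food restriction, while cold storage and an internal standard should keep analytical losses comparable.

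Timing is harder to dismiss. Recovery and testing add up to at least sixteen weeks, whereas the primary outcome is collected during roughly weeks four to six. Terminal tissue can represent that period only if depletion remains stable. Local cortical injections destroy terminals while largely sparing raphe cell bodies, and serotonergic axons can sprout and regrow over months. Expressing serotonin relative to shams does not correct for this, because only the lesioned group is recovering.

A modest deficit at week sixteen could therefore mean either a poor lesion or a good lesion that had recovered. Unchanged reversal performance would then be uninterpretable, and an impairment would lack evidence of selective depletion at the relevant time. As this is a first study, there is no local time course to resolve the ambiguity.

Ending the experiment after reversals would solve the problem but sacrifice two tasks. Counterbalancing task order would expose the primary outcome to more recovery. A small parallel tissue cohort preserves the sequence, and roughly six rats per group should reveal the large depletion expected.

Order 36 rats: the planned 24, plus six lesioned and six sham rats randomized alongside them, housed and food-restricted identically, and killed for the same HPLC analysis when reversals end. The two measurements will also bracket the later tasks, whose null results would remain inconclusive if serotonin has recovered by week sixteen. The extent of recovery is uncertain, but the risk is likely enough to justify this single addition.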